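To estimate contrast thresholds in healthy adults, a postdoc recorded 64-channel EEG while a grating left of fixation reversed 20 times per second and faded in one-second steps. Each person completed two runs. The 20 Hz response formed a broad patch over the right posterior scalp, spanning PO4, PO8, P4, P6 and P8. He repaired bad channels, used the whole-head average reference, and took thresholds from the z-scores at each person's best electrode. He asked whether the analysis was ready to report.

His choice of reference is sound. The whole-head average can fall short when a centrally viewed grating gives a compact peak at Oz. In that case, subtracting the mean of Oz and its four neighbors can cancel much of the shared background while sparing enough response to raise z-scores. Here the response is broad and lies over the right hemisphere. A cluster at Oz would miss its center, and a small cluster moved onto the patch would subtract electrodes carrying nearly the same response. He should proceed as planned, with these steps.

1. Repair bad channels, reject trials with large artifacts or lapses of fixation, and subtract the mean of all scalp channels from each channel.

2. Average the trial waveforms at each contrast step, separately for each run, and take the Fourier amplitude at 20 Hz.

3. Use 13 to 18 Hz and 22 to 27 Hz as noise bins. Calculate z = (amplitude at 20 Hz − mean noise amplitude) / standard deviation of the noise amplitudes.

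4. For each person, choose the electrode with the highest mean z over the higher-contrast half of the sweep. It should normally fall within the patch on the map.

5. Reading from high contrast to low, set the threshold at the last nonsignificant step for which at least three of the four preceding steps exceed z = 2.33. Record a failed estimate if no step qualifies.

6. Report the number of failures and ICC(3,1) between the two runs, with an interval obtained by bootstrapping participants.

With that reliability check included, the analysis is ready. He should describe the values as EEG thresholds, because any claim about what these people can actually see would need separate behavioral validation.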